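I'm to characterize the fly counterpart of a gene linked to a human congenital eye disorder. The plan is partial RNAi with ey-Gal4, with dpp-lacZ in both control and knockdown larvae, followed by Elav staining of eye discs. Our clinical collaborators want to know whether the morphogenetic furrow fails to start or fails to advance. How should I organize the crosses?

First I'll define the defect in knockdown larvae lacking dpp-lacZ. With partial Cdc16 knockdown, one such reporter line converts poor furrow progression into furrow absence, yet controls carrying it still form furrows. That may not apply to my gene, but normal controls can't exclude it.

I'll compare knockdown siblings with and without the reporter, at one temperature where the defect can still worsen, scoring furrows and Elav. Consistent differences would point to the reporter or something inherited with it. Our collaborators will get the reporter-free answer.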